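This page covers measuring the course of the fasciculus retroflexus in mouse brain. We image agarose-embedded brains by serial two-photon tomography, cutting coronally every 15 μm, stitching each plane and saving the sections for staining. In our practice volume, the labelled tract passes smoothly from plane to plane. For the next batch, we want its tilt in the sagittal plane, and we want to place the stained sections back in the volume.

The usual approach is to join the tract's endpoints in the raw stack, but this counts drift as anatomy. Neighbouring planes may agree within 20 μm while the first and last are a few hundred microns apart, largely along one axis. Even 2 μm per section creates nearly 8° of false tilt. Aligning on tissue can erase the real slope too.

1. Mix roughly 90 μm fluorescent agarose beads into the embedding medium. Each spans several sections and has one lateral centre at every depth, providing a reference independent of anatomy.
2. Aim for a few hundred per plane, visible in every modality. Affine registration needs at least 20, because accuracy falls sharply with sparse beads.
3. Segment the beads in each stitched plane, for example by U-Net and watershed. Fit radially symmetric profiles for centre, radius and centre uncertainty σ. Discard poor fits and implausible sizes, which would corrupt the offsets.
4. Pair nearest neighbours in consecutive planes. Keep beads present in at least two physical sections, since only these record movement across a cut.
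5. For bead b in planes i and j, write r = (x_bi − x_bj) − (d_i − d_j). Minimise Σr²/(σ_bi² + σ_bj²) over all offsets d together, so precise centres count most. Fix one offset at zero, since only differences are measured. Repeat for y.
6. Subtract the offsets to remove the shear. With y dorsoventral, the tilt is arctan[(Δy − Δd_y)/Δz].
7. Identify stained sections by bead pattern, as they may be shuffled or flipped. Align them coarsely, then fit affine transforms from their bead centres to the corrected volume.
8. Confirm that held-out beads stand upright, because a shared lean reveals remaining error.
9. Plot offsets and uncertainties against depth, and compare with the blade direction. Blade pushing is an unproven cause, and the drift size quoted comes from one instrument, so measure ours.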